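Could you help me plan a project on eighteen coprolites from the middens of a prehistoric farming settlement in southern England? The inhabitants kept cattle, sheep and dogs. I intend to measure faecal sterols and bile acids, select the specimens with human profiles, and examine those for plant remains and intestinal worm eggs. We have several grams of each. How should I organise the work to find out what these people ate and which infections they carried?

A report based on that selection could credit the farmers with their dogs' meals and worms. At Neolithic and Bronze Age settlements in Britain, coprolites with human lipid profiles can yield abundant dog DNA, so check the host of every piece you select, however human it looks.

Take interior material, using the same subsample for lipids and DNA. Shotgun sequence it alongside adjacent sediment and a blank, starting at about 2–4 million reads. Count dog and human reads in all three, and examine each host's reads for ancient damage.

Damaged human reads with little dog DNA support your attribution. Damaged dog reads well above the human reads and both controls favour a dog, although a meal of dog tissue remains possible. Undamaged dog reads, or similar levels in the blank, suggest contamination. Equally abundant dog reads in the sediment leave the producer unresolved. With too few host reads, state that the attribution rests on lipids alone.

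Wherever ancient dog DNA dominates, report both results, call the piece possibly canine and omit it from your human diet and infection totals.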